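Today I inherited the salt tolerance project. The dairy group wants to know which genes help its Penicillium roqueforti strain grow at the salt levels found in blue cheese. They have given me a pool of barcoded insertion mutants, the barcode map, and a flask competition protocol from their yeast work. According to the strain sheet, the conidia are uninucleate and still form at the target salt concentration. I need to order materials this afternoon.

The yeast protocol assumes that cells divide, separate, and mix. My mold will form tangled hyphae, and a germling's lucky start might count for more than its genotype. I could end up with replicate fitness correlations of about 0.1. Collecting a new crop of spores from agar should put me nearer 0.6, and this salt level permits sporulation, so I am ordering Petri dishes.

I will divide fresh conidia among a starting sample, salted plates, and otherwise identical unsalted plates. Once new conidia mature, I will wash them off, mix each replicate, and sequence its barcodes.

Poor sporulators will look unfit, but they should do so on both media, so the unsalted plates let me exclude them. For each gene, I will average the barcode log2 ratios of relative abundance. A hit needs a value below −1.5 and a t-like statistic below −3 against both the start and the unsalted control.

I cannot assume those correlations transfer to Penicillium. A small first run will check replicate agreement and known osmotic stress mutants.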